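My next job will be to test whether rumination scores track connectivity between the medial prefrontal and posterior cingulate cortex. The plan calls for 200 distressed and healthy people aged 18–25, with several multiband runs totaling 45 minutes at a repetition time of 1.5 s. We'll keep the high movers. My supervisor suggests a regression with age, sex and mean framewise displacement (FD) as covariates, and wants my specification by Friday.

An FD trace arises as the software realigns each volume and records how far the head appears to have shifted since the last. One person's trace may be quiet with rare jolts, while another's wobbles constantly around the same average. Among young adults, magnitude accounts for only around half the variance across FD features, so my supervisor's covariate leaves plenty undescribed.

From each run I'll take the mean, median, standard deviation, skewness, log maximum, and a gamma fit's shape and log scale. Maximal overlap wavelets will give me the share of variance at 0.01–0.08 Hz and the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz. MATLAB's wfbmesti adds three Hurst estimates. I'll average all twelve over runs, standardize, and retain five principal components.

I can't assume these bias connectivity. I'll test whether they relate to rumination, and whether they predict my connection beyond mean FD. Adding them might also strip out real trait variance, so Friday's specification will include both the suggested regression and one with the five scores added, reported side by side.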